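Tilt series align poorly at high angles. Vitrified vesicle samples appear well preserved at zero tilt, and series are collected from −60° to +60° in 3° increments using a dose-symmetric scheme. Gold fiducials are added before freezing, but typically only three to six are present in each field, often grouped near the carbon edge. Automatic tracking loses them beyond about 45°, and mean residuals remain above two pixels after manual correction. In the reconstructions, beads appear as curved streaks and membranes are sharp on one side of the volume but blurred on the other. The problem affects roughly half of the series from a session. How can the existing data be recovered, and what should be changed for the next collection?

Most of these series should be recoverable. The likeliest cause is that a few clustered beads constrain the alignment only locally, leaving distant regions blurred. Beads on carbon can also move differently from vesicles in ice.

Realign without fiducials, using AreTomo with local correction or IMOD patch tracking. For IMOD, start with data binned to about 10 Å per pixel and overlapping patches of 300 to 400 pixels, avoiding the carbon. Remove dark or drifting images first, trimming to ±45° if necessary, and take the tilt axis angle from a good series. Where there is too little contrast for patches, use the beads with one rotation, fixed magnification and tilt angles, and no distortion fitting. Judge by membrane sharpness, since a few beads can give misleading residuals.

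Next time, aim for 15 to 20 well-spread beads per field. Concentrate 10 nm BSA-coated gold about fourfold, resuspend it in sample buffer and mix it in just before freezing. If it still favours the carbon, apply sample twice, blotting in between. Choose thin ice away from grid bars and cracks.

Before collecting, inspect some existing high-tilt movies. Sharp motion-corrected images support an alignment problem, whereas smeared ones suggest drift or charging. In that case, lengthen the settling time and include some carbon in the illuminated area.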